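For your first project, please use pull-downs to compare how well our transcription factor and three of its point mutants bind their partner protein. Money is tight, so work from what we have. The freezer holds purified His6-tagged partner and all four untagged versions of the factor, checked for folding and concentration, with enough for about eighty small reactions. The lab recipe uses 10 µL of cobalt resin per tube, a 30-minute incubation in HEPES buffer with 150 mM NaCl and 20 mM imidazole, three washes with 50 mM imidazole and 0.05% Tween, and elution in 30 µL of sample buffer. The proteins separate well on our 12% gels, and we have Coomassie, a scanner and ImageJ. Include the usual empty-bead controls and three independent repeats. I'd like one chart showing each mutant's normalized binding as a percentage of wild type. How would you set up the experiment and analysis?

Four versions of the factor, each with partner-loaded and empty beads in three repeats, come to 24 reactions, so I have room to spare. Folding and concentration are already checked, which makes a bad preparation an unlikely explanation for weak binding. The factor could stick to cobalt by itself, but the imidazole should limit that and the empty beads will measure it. Dividing by the partner band is tempting, but is that band independent of the binding I want to measure? Washes with 50 mM imidazole may strip some His-tagged protein from cobalt, and a complex might be retained differently, for example if it brings two tags together. I can't tell whether that happens here. If wild type kept twice as much partner on the beads, however, a mutant recovering 25% as much factor would score 50% after division.

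I'll hold partner input and resin constant. A short wild-type titration, including partner alone, will locate a dose below saturation and show whether partner recovery changes with factor. I'll then run all four versions at that dose on three days, with empty beads and a partner-only tube. From unsaturated scans, I'll subtract empty-bead signal and express each factor band directly as a percentage of wild type on the same gel. The chart will show means and individual repeats, with partner recovery reported separately.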